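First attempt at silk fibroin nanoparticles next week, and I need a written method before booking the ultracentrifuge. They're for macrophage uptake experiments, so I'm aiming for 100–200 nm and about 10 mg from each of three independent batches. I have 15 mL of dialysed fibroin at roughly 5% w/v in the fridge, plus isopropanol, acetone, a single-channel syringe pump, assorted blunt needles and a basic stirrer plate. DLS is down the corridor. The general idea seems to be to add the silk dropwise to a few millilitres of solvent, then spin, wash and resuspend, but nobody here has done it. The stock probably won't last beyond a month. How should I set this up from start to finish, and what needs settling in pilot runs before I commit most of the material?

I'd drip 3% silk into isopropanol at 1:5 by volume. Your 750 mg makes 25 mL at 3%, so allow 8 mL for pilots, 12 mL for production and the rest as reserve. Confirm the concentration by drying a weighed aliquot, and dilute only as needed.

- Clear the silk at about 9,000 g for 20 minutes at 4 °C. Never vortex it, as shear causes aggregation.
- Stir 5 mL of isopropanol at 400 rpm in a 20 mL vial. Clamp a roughly 21G needle with its tip 2 cm above the liquid.
- Add 1 mL of silk at 1 mL/min, avoiding the walls, and stir for five more minutes.
- Dilute with water, checking your tubes' solvent compatibility and minimum fill, and spin at about 48,000 g for two hours at 4 °C.
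- Resuspend in water and probe sonicate on ice, twice for 30 seconds at 30% amplitude. Borrow a probe if possible, since baths struggle with these pellets.
- Repeat the spin and resuspension twice, finish in 2 mL and refrigerate. Book eight hours overall.

The pilots need to settle three things.

- Find mixing conditions giving 100–200 nm with a PDI below 0.2. Compare 400 and 800 rpm at drop heights of 2 and 3.5 cm, since at these speeds a fall of a few centimetres can help mixing as much as doubling the rpm. Repeat the winner twice, then fix the height, speed, flow rate, needle, vial and bar.
- Check that the size survives washing and dilution into complete culture medium.
- Measure yield by drying and weighing a whole washed pilot. Do this before choosing the winner, as the fastest mixing can lower recovery. Budget on 10–20%, or 3–6 mg per run.

If the particles stay too large, slow the feed to reduce shear in the needle, then try acetone at the same ratio with compatible tubes. Keep the silk at 3%, as diluting it tends to give larger, less uniform particles.

For each batch, pool about four runs, because scaling up changes the mixing. Make the batches on separate days within a fortnight, discarding stock that turns cloudy or viscous. Trial any fluorescent label on pilot material, and test for endotoxin, which alters macrophage behaviour.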